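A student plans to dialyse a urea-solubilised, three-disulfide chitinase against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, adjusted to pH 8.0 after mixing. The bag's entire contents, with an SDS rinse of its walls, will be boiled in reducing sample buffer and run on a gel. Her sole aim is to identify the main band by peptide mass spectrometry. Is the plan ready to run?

Model answer. The final adjustment cancels one of an additive's effects, which matters if the result depends on that effect. Arginine free base lifts this buffer to about pH 10–10.5, and the alkalinity probably helps keep folding chains apart. At pH 8, her chitinase may well aggregate. Anyone seeking active enzyme should compare untitrated and titrated buffer first.

Here, however, precipitated and dissolved protein are collected together and unfolded again. Both yield the same identifying peptides, so aggregation cannot change the answer.

The plan is ready. She should dissolve the ingredients, titrate to pH 8.0, dialyse and process the whole bag as proposed, with no need to preserve the arginine's alkalinity.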